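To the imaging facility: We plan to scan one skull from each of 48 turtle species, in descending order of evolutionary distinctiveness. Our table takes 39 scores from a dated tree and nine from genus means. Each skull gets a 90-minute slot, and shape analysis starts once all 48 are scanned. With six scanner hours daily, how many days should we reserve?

Your queue mixes calculated values with values borrowed from relatives, and borrowing can make unusual cases look like their sources. Genus means can overstate distinctiveness by about 40% on average, even where tree-derived scores hold up. Findings vary between labs, so anyone selecting species from such a table should check it by recalculating on complete dated trees before treating the two kinds of score as equivalent.

For that error to affect a booking, though, rank would have to determine which skulls are scanned or how long they take. You are scanning all 48 in equal slots, so an inflated score only moves a skull forward in the queue.

Keep your order as it stands. The job takes 72 hours, so please reserve twelve days and bring four skulls each morning.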